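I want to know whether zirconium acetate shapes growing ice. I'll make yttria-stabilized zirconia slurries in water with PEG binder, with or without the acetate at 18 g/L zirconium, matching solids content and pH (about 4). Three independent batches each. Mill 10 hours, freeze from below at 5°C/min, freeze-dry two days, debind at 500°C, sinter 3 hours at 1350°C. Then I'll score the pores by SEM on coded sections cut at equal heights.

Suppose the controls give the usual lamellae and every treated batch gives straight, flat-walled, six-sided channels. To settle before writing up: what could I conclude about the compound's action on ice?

I'm scoring a cast of the ice, so I'll follow it through. Growing crystals push particles aside, sublimation empties the channels, and firing removes the PEG and converts the additive to a little extra zirconia. Could drying or sintering create the shape? They can shrink, crack or round the walls, and zirconia grains can facet, but only on a submicron scale. None of that turns lamellae into long hexagonal channels.

Could the compound instead bind to the particles during milling and act through them? Some will adsorb, but 18 g/L is about 0.2 M zirconium. A monolayer on a typical powder would take up roughly a few hundredths of a mole per litre, so most probably stays dissolved and meets the ice front. Altered dispersion or viscosity could change pore spacing or particle trapping, but would hardly impose flat faces with ice's own sixfold symmetry.

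I would therefore conclude that zirconium acetate shapes growing ice under these conditions, switching it from lamellae to faceted hexagonal columns, most likely through a dissolved zirconium species acting at the interface. The casts don't identify that species, prove binding to a particular face, or demonstrate thermal hysteresis or recrystallization inhibition.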